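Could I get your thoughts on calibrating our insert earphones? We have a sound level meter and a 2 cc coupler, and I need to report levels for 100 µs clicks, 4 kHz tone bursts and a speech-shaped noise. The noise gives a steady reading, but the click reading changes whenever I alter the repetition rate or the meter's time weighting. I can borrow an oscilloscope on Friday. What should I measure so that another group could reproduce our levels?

Report the clicks and tone bursts in dB peak-equivalent SPL (peSPL), and the noise as an unweighted Leq over about 30 seconds. Your changing click reading is normal, because the meter averages a brief pulse with the silence around it.

On Friday, check the meter with an acoustic calibrator, seal the insert to the coupler with its usual tubing, and connect the meter's AC output to the oscilloscope. Use Z weighting and a fixed range that doesn't clip. Measure the click's peak-to-peak voltage, then play a continuous 1 kHz tone and adjust it to the same voltage. That tone's SPL is the click's peak-to-peak equivalent level. Repeat for the bursts using a 4 kHz tone, and do both earphones. Measure at a fairly high level, around 100 dB peSPL, and check that a 10 dB step gives 10 dB.

Following IEC 60645-3, report the earphone, coupler, polarity, rate, click duration, and burst rise, plateau and fall times, plus the noise spectrum. Say that you matched peak-to-peak, since baseline-to-peak matching can read up to 6 dB higher. If you convert to nHL, check that the reference values apply to your coupler, as many assume an ear simulator.

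Before returning the oscilloscope, save the waveforms and note the meter's reading at one fixed click rate and setting for routine checks.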